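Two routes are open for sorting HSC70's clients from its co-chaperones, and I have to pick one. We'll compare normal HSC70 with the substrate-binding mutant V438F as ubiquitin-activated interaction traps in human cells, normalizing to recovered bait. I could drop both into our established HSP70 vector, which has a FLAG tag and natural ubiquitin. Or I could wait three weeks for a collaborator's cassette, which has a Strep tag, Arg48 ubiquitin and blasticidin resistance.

People will wonder whether the mutant is expressed as well as the normal protein, but normalizing to bait allows for modest differences.

The quick route rests on something less visible, which is that a tag with its own cellular meaning will stay inert on a new carrier. If it instead flags that carrier for clearance, the reference signal collapses. An experiment that looks for losses then has nothing left to lose.

My reference is normal HSC70, and unlike HSP70 it yields barely any significant partners when fused to wild-type ubiquitin. Chains anchored on lysine 48 probably take the trapped complexes to the proteasome. Clients and co-chaperones would both be missing before I had even looked at V438F, and I might decide that few partners depend on substrate binding.

I'll wait for the collaborator's cassette, because its K48R substitution is what these baits need. It goes into normal HSC70, V438F and a ΔGG control for each, lacking the last two glycines. After confirming that conjugate ladders depend on those glycines, I'll run about twelve denaturing isolations per construct and remove ubiquitin-only hits. With K48R throughout, I expect a long reference list, of which roughly half should disappear with V438F while the major co-chaperones stay.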